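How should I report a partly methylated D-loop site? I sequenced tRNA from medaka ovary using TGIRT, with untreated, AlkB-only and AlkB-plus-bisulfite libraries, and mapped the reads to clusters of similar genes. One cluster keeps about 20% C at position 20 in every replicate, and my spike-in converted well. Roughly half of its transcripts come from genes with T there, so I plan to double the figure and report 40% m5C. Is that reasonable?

A C in these reads can arise from a cytosine that resisted bisulfite or from a miscopied uridine. Position 20 often carries acp3U, which survives AlkB and prompts TGIRT to insert G, so the read shows C. Your T genes could therefore be supplying the whole signal, and doubling would enlarge the error. Replicates and an unmodified spike-in cannot reveal this.

Use retention ≈ f·m + (1−f)·e, where f is the share of C-encoding transcripts, m is their resistance to conversion, and e is how often U-encoding transcripts read as C. With f = 0.5, an e of 0.4 would explain your value without any methylation.

Sort the AlkB-only reads by gene differences outside position 20. Recalculate f from them, and take e as C/(C+T) among the U members. Report m5C only if bisulfite reads independently assigned to C members retain C, or pooled retention clearly exceeds (1−f)·e. Otherwise, describe probable misincorporation at a modified uridine, and avoid even "modified cytosine". Confirming acp3U itself would take something like mass spectrometry.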